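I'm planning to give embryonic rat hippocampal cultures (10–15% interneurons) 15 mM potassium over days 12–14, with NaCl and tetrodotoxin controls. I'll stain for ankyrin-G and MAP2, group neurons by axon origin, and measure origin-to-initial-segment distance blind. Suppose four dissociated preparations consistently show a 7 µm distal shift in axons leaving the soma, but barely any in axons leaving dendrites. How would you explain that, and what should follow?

Let's start with what this assay assumes. It was established mainly in excitatory neurons with a clear axon origin. Our dendritic group could be enriched for interneurons, which may not shift. If roughly half of interneurons and a fifth of excitatory cells have dendritic axons, interneurons make up about a quarter of that group. We would still see about 5 µm. Getting down to 1 µm requires around 85% interneurons, which is unlikely unless excitatory dendritic axons are very rare.

We also need a stable landmark. Potassium can disturb MAP2 staining, and branch points can be harder to place, but our landmark would have to move nearly 7 µm distally in treated cells alone. With intact dendrites, that is implausible.

So we read this as reduced positional plasticity in initial segments on dendrite-derived axons over these 48 hours. Different calcium signalling or cytoskeletal anchoring could explain it, although these data don't choose between them. Next we would compare depolarisation-evoked calcium and L-type channel dependence, adding GAD staining to confirm cell identity. We would also measure segment length and excitability over a longer time course, to learn whether these neurons adapt more slowly or by another route.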